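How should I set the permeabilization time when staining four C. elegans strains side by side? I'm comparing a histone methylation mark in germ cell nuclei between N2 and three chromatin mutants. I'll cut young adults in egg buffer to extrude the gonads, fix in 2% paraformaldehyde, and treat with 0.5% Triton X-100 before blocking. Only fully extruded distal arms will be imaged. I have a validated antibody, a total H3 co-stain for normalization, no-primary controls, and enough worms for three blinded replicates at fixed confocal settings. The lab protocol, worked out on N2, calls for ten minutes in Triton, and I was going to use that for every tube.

Cutting the worms puts the gonad directly into buffer, so the cuticle, where strain differences in permeability would be most troublesome, is out of the antibody's path. A partly extruded arm could still be shielded by the carcass, but you are imaging only fully extruded distal arms. What remains between the reagents and the chromatin is a thin basement membrane, the cell membranes and the nuclear envelope. Ten minutes in 0.5% Triton is ordinarily ample for fixed tissue this small, and there is no stated reason for the mutants to have more resistant membranes.

The mark could in principle be lost during that treatment, but it is a covalent modification on histones that are wrapped in DNA and already crosslinked by paraformaldehyde. Triton removes lipids and some soluble protein while leaving nucleosomal histones largely in place. Fixation also stops the enzymes that would add or remove methyl groups, so the mark should not drift while the tubes wait.

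At the binding step, a chromatin mutant might have more compact or more open nuclei, or smaller gonads that stain more readily. Total H3 passes through the same barriers in the same nucleus, so the ratio largely accounts for general differences in access and histone content. It cannot correct perfectly for masking of one particular epitope, but extra detergent time would not fix that either, because that masking arises within the crosslinked chromatin. From there to the measured intensity, the validated antibody addresses specificity, the no-primary controls reveal background, and blinding with fixed confocal settings keeps the comparison even.

Adjusting the time for each strain would make treatment vary with genotype, so any difference in signal would become harder to interpret. A timing series would also cost dissections without addressing a problem that your setup suggests. Use the ten minutes for every tube, as you planned.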